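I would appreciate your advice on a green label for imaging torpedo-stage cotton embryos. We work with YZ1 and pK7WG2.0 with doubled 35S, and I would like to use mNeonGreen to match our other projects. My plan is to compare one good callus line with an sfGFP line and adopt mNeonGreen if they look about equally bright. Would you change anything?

Make the decision in embryos, and use more lines. Equal brightness in callus can disappear: G3GFP is strong there but pale in four-month embryos, although sfGFP and Clover stay bright using your vector and promoter. That could reflect the variant or silencing within individual lines, so treat mNeonGreen as an open question.

Establish about ten independent fluorescent lines each of mNeonGreen and sfGFP in otherwise identical constructs. Image the callus, then stage-matched embryos at four months, with the settings locked below saturation. After subtracting empty-vector background, express each candidate line's brightness as a ratio to sfGFP at that stage.

- If the ratio sinks in nearly all lines, drop mNeonGreen.
- If only a few lines go pale, work with the bright ones.
- If the embryos remain bright, adopt it and check any organs you will image later.
- If both proteins fade across the board, look into expression and the microscope first.

If you cannot spare four months for this, use sfGFP from the outset.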